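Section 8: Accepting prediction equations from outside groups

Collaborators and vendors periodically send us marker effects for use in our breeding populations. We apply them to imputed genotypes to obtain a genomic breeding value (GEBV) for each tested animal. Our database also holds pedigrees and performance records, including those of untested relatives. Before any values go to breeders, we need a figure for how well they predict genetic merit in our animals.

1. Extract at least three pedigree generations and relatives' phenotypes, leaving out training animals' records because they flatter the equation.
2. Estimate each GEBV's heritability with a mean + animal + residual model. Although theoretically one, it can drop below a half. Investigate clear shortfalls, which may reveal genotype, imputation or parentage errors.
3. Analyse GEBV and phenotype together by pedigree REML, **estimating both residual variances**. A zero GEBV residual forces noise into the genetic variance and should depress accuracy.
4. **Estimate the residual covariance whenever animals have both records.** Pedigree mistakes can make it positive, and ignoring it should then exaggerate accuracy.
5. Start the GEBV residual at 5% or more of its variance to avoid the boundary. Fix it near zero, dropping the residual covariance, only if it converges there.
6. For weights, fit maternal genetic and permanent environmental effects where supported, because dams influence growth beyond weaning.
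7. Record the direct additive genetic correlation as accuracy, with GEBV heritability and standard errors. File a constrained run alongside it, since the expected biases are reasoned rather than measured.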